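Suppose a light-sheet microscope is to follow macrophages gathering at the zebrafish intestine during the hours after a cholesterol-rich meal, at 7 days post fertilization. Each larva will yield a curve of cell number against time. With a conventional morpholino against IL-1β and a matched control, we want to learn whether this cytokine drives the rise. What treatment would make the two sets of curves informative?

The curves reflect the protein available at mealtime, which is older protein not yet degraded plus newly made protein. A morpholino reduces only the second term, so it must act beforehand and keep acting. Oligo injected into eggs is waning by then. Ordinary oligo in the water, however, acts in the 6-day gut without a carrier. Knockdown is partial, yet for IL-1β it suffices to prevent myeloid accumulation. The schedule follows: soak larvae from day 6 in 20 µM oligo for 24 hours, maintain it through feeding and imaging, and compare with siblings soaked in the control.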